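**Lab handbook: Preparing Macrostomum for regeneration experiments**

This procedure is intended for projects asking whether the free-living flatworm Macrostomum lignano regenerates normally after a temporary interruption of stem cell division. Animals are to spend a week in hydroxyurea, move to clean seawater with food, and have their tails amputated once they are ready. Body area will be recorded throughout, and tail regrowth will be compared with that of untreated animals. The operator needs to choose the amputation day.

A worm can enlarge while its proliferation remains suppressed. Juvenile liver fluke do so three days after a week in 25 mM hydroxyurea, when EdU-labelled nuclei are still scarce. That may or may not apply to *Macrostomum*, so establish recovery directly.

1. Keep untreated animals of the same age on the same feeding schedule, because age and food can alter proliferation.
2. Sample at the end of exposure and three and seven days after washout. The first sample verifies the block, and the others show whether it lifts.
3. Give each sample the same short EdU pulse, lasting no more than 24 hours. Long labelling also marks differentiated descendants.
4. Measure established stem cell markers for this species alongside. Transcripts alone are insufficient, since arrested cells could retain them.
5. If labelling and markers both stay low, try a lower dose and repeat these steps, because a weaker treatment is not automatically reversible.
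6. Schedule amputation only for a day when both have returned to about control levels, whatever the animals' size.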